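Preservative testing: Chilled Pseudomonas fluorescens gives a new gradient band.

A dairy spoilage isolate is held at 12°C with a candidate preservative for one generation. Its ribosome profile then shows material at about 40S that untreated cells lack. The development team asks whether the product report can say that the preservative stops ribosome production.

Hold that statement, because drugs aimed elsewhere can put material in the same place as unfinished 50S subunits. Vancomycin can do so in E. coli after about a generation at 15°C, possibly through lysis. Evidence is slim, so check your isolate directly.

Measure MICs and generation time at 12°C. Set up preservative, vehicle, cell-wall inhibitor and translation inhibitor cultures, adding [14C]-uridine at dosing. Read gradient counts and A260 at about 1%, 15% and 100% of a generation. If turbidity falls, RNA leaks or the cell-wall control develops a band, judge from earlier samples.

Accept the band as a precursor on three grounds. It should emerge early. It should contain more unprocessed rRNA by primer extension than matching vehicle fractions, along with assembly factors such as DeaD by mass spectrometry. Its label should also enter mature ribosomes after washout into a 1000-fold excess of unlabeled uridine, beyond the carryover seen in a vehicle chase.

To claim a direct effect, also show that cellular translation, cell-free translation and ribosomal protein synthesis persist above the MIC.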